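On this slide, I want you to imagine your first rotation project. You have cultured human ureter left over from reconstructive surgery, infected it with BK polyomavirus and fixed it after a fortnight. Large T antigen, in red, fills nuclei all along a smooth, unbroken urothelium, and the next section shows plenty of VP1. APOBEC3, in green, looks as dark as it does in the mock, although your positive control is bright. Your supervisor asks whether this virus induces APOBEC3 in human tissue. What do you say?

A specialist would notice that smooth surface. Nothing is being pushed out of it. You are tempted to answer no, because the infection obviously took, but all that red tells you only that the virus is making its proteins. The tissue's APOBEC3 response shows up later, when nuclei develop inclusions and dissolve, and infected cells are squeezed out at the top. Late interferon signalling probably contributes. You have most likely stopped a week short.

So with your next donor, fix the infected and mock pieces at around day 21. Will all the infected cells have fallen off? No, you will have plenty. Cut several levels, find VP1-positive cells on their way out, and look beside them, because most green cells will have no viral stain. Count infected cells, neighbours and distant cells separately, each against mock.

I should warn you that three weeks is a guide from limited observations in differentiated urothelium, so let your sections correct you. If there is no extrusion and the mocks are healthy, go later next time. If the epithelium is wrecked, go earlier.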